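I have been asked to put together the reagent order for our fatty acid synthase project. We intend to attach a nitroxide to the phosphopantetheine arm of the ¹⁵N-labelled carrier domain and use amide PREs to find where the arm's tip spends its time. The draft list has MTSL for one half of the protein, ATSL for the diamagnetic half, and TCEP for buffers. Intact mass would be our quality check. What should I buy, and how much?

A PRE is only meaningful if each paramagnetic peak has a matching diamagnetic peak, and ATSL does not always supply one. On the arm of mACP9, a polyketide synthase carrier protein, it splits several amides into pairs of similar intensity, among them those with the strongest PREs. Neither partner matches apo or holo protein. The sample still has one correct mass, so our quality check would miss it.

That splitting depends on the acetylated head group. If it arises from the arm docking in two long-lived poses, I can easily imagine our domain doing likewise. I shouldn't build the order around ATSL, especially when reducing MTSL with ascorbate gives single, holo-like peaks on mACP9.

Let me go through the bench work to see what it consumes. We label with a tenfold molar excess of MTSL for 16 hours at 20 °C and remove the free label. We record every paramagnetic dataset first. Then we add a fivefold molar excess of ascorbic acid from a 200 mM stock to that very tube and leave it for two hours at 25 °C. We recheck the pH, make sure the bleached peaks are back and no longer growing, and repeat the measurements. TCEP and DTT would cut the label off, so both stay out of these buffers.

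Finally, we overlay the reduced sample's HSQC on that of probe-free holo protein at the same pH and temperature. I want single, full-strength peaks near their original positions, and I will reject a reference with pairs. A pass won't tell me that the arm swings freely. Any later ATSL sample would face the same test.

For each micromole of protein, I will order ten micromoles of MTSL and five of ascorbic acid, plus spare for stocks and repeats. Desalting columns go on the list, and ATSL comes off.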